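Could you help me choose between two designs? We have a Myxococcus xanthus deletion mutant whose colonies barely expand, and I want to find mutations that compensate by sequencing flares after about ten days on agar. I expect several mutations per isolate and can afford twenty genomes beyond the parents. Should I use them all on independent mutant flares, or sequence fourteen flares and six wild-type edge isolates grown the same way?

Most people would sequence twenty flares and pick the commonest gene, which might just reflect adaptation to the agar. In Listeria monocytogenes EGD-e swim plates, fliM mutates in wild type as well as rsbX-deletion escapers, whose probable suppressors fall in different SigB-pathway genes. Your second design checks that risk in Myxococcus, so use it.

Start the controls from separate colonies and pick identically. Organize flare mutations by pathway, downgrading shared genes without dropping them. Remake candidate and shared alleles, alone and paired, in the unselected mutant. Pursue those that restore expansion before spontaneous flares appear.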